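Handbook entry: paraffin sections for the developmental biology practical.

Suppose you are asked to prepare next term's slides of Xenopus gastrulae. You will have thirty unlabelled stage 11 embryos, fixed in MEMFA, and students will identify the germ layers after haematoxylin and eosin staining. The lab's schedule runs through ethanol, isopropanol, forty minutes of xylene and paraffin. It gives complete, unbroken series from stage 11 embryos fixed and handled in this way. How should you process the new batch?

The usual approach is to keep xylene brief so that tissue does not turn brittle. Its flaw is that brief clearing may be too little for yolk-rich early Xenopus embryos, which in bench experience section better after 12–16 hours. That matters when you are setting up a schedule for such embryos or losing sections with an existing one. Here, forty minutes already yields whole series from the same stage, with the same fixation and handling. A longer soak has nothing to repair, so follow the lab's schedule.

1. Fix in MEMFA for at least one hour. This preserves the arrangement of the tissues that the students must identify.
2. Leave the embryos in 70% ethanol for 24 hours. This washes out fixative and begins dehydration.
3. Give them one hour in absolute ethanol and then one hour in absolute isopropanol. Water must be removed, as it mixes with neither xylene nor wax.
4. Clear in xylene for the usual forty minutes, working in the fume hood. Xylene replaces the alcohol with a solvent that mixes with paraffin, and this duration is known to serve your material.
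5. Infiltrate with paraffin at 65°C for one hour. The wax takes the place of the xylene and will support the tissue against the blade.
6. Embed each embryo with its orientation marked on the mould. Students will find the layers more easily if the plane of section is consistent.
7. Cut at 8–10 μm and mount the ribbons in order, so that a structure can be followed from one section to the next.
8. Dewax, rehydrate, stain and coverslip as usual. The wax must come out before aqueous stains can reach the tissue.

Process all thirty embryos together, with forty minutes in xylene.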